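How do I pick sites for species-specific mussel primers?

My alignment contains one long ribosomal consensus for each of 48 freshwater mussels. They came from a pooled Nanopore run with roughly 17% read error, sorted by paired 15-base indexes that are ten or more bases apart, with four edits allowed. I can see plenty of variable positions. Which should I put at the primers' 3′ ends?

Some of those positions may be artifacts, so fix the alignment first. Allowing four edits can file noisy reads under the wrong mussel despite well-spaced indexes, multiplying consensus error roughly tenfold. Sort the reads again, requiring both indexes within two edits each. Accept no fewer than 30 filtered reads per animal, and sequence more to reach 100 or above. The depth needed varies, so subsample your deepest specimens and check against independent references where accuracy stops improving. Then choose sites that are constant within your target species and differ in the others.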